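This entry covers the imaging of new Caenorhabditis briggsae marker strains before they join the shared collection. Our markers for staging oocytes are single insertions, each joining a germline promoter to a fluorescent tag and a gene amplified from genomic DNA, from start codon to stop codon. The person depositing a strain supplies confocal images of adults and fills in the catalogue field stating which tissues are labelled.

A fluorescence pattern reflects every regulatory element in a construct, including enhancers within introns. In C. elegans, a germline-promoter transgene can also label the intestine, possibly through intronic GATA-factor sites. Its frequency is unknown, so check each strain.

1. List the retained native sequence, because an oocyte gene's introns need not be inert.
2. Scan both intron strands for tissue-factor sites, especially GATA sites, to identify candidate tissues. Treat hits as hints, since chance gives about 2Lp, for intron length L and per-position match probability p.
3. Image entire animals, including a long exposure, because gonad close-ups miss dim expression elsewhere.
4. Subtract the mean gut intensity of age-matched untagged C. briggsae imaged identically. This is the deciding step, because gut granules glow without any tag.
5. Catalogue the intestine as probably labelled if the remainder exceeds control variation, is specific to the tag's channel and recurs in independent insertions.
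6. If users need germline labelling alone, rebuild from cDNA with synthetic introns and image again, since other elements can also cause misexpression.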